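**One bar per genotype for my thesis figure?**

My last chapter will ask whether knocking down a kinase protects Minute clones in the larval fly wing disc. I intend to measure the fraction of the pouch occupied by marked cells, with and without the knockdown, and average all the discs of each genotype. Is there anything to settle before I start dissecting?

**Best answer**

Minute cells occupy less of the pouch in males than in females, most likely through slower growth relative to their neighbours. Extra females in your knockdown bar could therefore imitate protection.

From a single induction, collect roughly 15 larvae of each sex per genotype, with brothers and sisters from the same vial. Plot the four groups, compare the sexes, and see whether the knockdown effect survives within each. Measure border apoptosis separately, as area can miss a drop in death. Build the figure around same-sex comparisons from the same batch.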